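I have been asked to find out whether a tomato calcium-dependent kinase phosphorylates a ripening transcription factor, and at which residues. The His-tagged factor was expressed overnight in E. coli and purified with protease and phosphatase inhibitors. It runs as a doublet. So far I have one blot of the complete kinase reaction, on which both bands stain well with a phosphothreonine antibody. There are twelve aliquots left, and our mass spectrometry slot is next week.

The natural first move is to cut out those bands and report every phosphosite found. But that assumes the factor went into the tube bare. E. coli has its own kinases, and even a protein without a kinase domain can emerge phosphorylated on serine, threonine and tyrosine. Neither readout tells me when a phosphate was attached.

What I need most is a measured baseline from this same batch, especially since the inhibitors may have preserved bacterial phosphate.

First I will blot an untreated aliquot and submit it for mass spectrometry, searching all three residues. I will examine the bands separately, because the faster one could be modified too. Evidence on how often this happens is thin, so if the aliquot is blank, ordinary controls will do. Phosphopeptides, or a signal that phosphatase removes, would mean real phosphate.

Could I just strip it off? Lambda phosphatase may work only partly, and alkaline phosphatases may do nothing visible, so a surviving band would not prove antibody cross-reaction. I would have to measure what remained, then remove or inhibit the enzyme before adding kinase.

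Gamma-labelled radioactive ATP is the better test, since it shows only fresh phosphate. I will run the complete reaction beside ones without substrate, without kinase and with inactive kinase. If I must use antibodies, I will add a no-ATP reaction, keep exposures unsaturated and calculate:

Increase = (phospho-signal / substrate amount) with kinase − (phospho-signal / substrate amount) without kinase.

That increase must repeat and must require both ATP and active kinase.

Finally, I will map treated and untreated samples together, credit the tomato kinase only with sites that appear or rise, and check that mutating them lowers new incorporation. Stretches without peptide coverage stay unknown. Sites acquired in bacteria may never be used in fruit, whatever a prediction program says.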